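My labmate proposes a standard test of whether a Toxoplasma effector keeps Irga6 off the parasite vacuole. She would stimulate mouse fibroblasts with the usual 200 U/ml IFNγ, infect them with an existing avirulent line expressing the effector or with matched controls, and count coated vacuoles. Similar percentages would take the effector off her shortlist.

Move the main comparison to 0.3 U/ml IFNγ, keeping 200 U/ml in parallel. The usual dose hides the Irga6 reduction caused by type I ROP18 in CTG-infected mouse embryonic fibroblasts. Whether other effectors are masked too is unproven, but the low dose is the place to start. Check that control coats are measurable, and go higher only if they are not.

She should also quantify fluorescence on roughly 40 vacuoles per group, because percentages can hold steady while coats thin. Keep the effector on the shortlist until those measurements are in.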